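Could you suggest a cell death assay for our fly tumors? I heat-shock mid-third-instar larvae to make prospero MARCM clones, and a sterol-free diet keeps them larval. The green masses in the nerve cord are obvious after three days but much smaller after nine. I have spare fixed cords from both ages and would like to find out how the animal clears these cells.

What stands out is the nine-day chase after late induction in animals that never metamorphose. By then, many prospero neuroblasts look quiescent and have lost GFP, although they still contain Miranda. Your cells may never have been cleared.

Before assaying death, stain the spare cords for Miranda, GFP, DNA and phospho-histone H3. Image them whole, hide the green channel, and count all cells in each contiguous cluster of extra Miranda-positive neuroblasts. Nuclear staining counts too. Leave out solitary cells at the positions normal neuroblasts occupy in uninduced larvae of the same age and diet. Afterwards, reveal GFP and divide green cluster cells by all cluster cells at each age.

Steady totals with a falling green fraction mean label loss. Rare mitoses and cytoplasmic extensions would support quiescence. If the Miranda totals drop too, test for both death and differentiation.

Treating clusters as clones has not been confirmed by independent tracing, so verify that uninduced cords lack them and that young clusters are green throughout.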